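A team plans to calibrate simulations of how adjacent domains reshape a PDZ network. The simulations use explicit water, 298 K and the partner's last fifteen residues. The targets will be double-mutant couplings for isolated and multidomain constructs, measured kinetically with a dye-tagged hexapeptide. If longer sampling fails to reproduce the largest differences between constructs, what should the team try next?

Two versions of a partner are being treated as interchangeable. Because nonadditivity belongs to a complex as a whole, different versions can give different maps without either being wrong.

The hexapeptide targets may overstate what adjacent domains do in the simulated complex, prompting needless changes to the model. Limited evidence shows that extension can erase strong couplings and bring the maps closer while barely altering affinity, for unknown reasons.

The team should repeat the disputed cycles and several near-zero controls with the native fifteen-residue peptide, using both constructs and unchanged mutations. Since extension also moves an end label, they should relocate the dye or measure unlabeled peptides of both lengths by competition. Only differences that survive extension and exceed roughly 0.2–0.3 kcal/mol should serve as evidence of a neighbor effect across both ligands.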